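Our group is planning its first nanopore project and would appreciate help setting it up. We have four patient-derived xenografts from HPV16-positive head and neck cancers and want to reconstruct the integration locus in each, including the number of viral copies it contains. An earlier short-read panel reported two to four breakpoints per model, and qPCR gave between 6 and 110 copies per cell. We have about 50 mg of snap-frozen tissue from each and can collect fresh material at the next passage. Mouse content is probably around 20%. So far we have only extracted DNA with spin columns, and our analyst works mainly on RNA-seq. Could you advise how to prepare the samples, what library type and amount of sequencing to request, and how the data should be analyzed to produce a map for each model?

I'd request PCR-free, whole-genome ligation libraries, with one PromethION flow cell per model. Aim for 90 to 100 Gb (roughly 25-fold human coverage after mouse losses) and a read N50 above 30 kb, with nuclease washes, reloads and super-accuracy basecalling including methylation.

Replace the spin columns with a Nanobind or Monarch high molecular weight kit, using 15 to 25 mg of tissue. Frozen is fine, so pilot one model and keep the next passage as backup. Use wide-bore tips, deplete short fragments and submit 5 µg or more, mostly above 50 kb.

Your analyst can align with minimap2 to a combined human, mouse and HPV16 reference, then call structural variants with Sniffles2. Extract reads touching the virus or its flanks, assemble with Flye, and check each join against individual reads in IGV and your panel breakpoints, because assemblers collapse repeats.

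Exact copy counts need reads spanning the array from one unique host flank to the other. Six full copies occupy about 48 kb, which is feasible, but 110 could approach 900 kb, and interspersed host DNA adds more. For unspanned arrays, report the repeat structure and estimate total copies as ploidy × viral depth / baseline human depth.

Don't assign that total to one locus, since a mapped array alternating virus and host can coexist with a virus-only array whose two host junctions are easily missed. Apportion copies by each arrangement's share of viral bases in long reads, leaving unanchored arrays unplaced. Cross-check by Southern blot on the same passage, comparing junction and unit-length (7.9 kb) bands after cutting the virus once. Virus-only reads may also come from episomes, so include a noncutting enzyme lane.

If a locus stays unresolved, use fresh tissue for ultra-long sequencing, optical mapping or fiber-FISH with viral and flanking probes.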